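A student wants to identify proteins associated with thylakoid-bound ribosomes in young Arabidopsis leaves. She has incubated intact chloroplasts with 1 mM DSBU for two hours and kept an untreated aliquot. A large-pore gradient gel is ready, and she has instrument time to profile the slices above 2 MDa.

Question 1: Why should she extract with 1% SDS?

Answer: Cross-linked chloroplasts largely withstand digitonin, while dodecyl maltoside frees little above 2 MDa. SDS gets the material out, and the covalent links keep partners together.

Question 2: How does she prepare and run the sample?

Answer: She combines equal volumes of suspension and 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Following 20 minutes at room temperature and two minutes at 20,000 × g, she loads extract equivalent to 20 µg chlorophyll. She omits all Coomassie and puts 0.1% SDS in the cathode buffer. The voltage climbs to 100 V over 45 minutes, then to 460 V over 18 hours.

Question 3: What would make a proposed partner convincing?

Answer: It should cluster with known ribosomal subunits, lose its high-mass peak in the untreated SDS lane, and ideally show an interprotein cross-link. Gel position gives only an apparent mass and does not establish an active ribosome.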